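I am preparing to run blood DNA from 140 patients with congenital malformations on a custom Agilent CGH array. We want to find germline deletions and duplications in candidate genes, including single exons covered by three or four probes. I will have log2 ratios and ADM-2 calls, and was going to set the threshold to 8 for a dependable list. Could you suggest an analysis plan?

Use threshold 6, with Fuzzy Zero off. At 8, expect to lose about half the true calls, especially ones as short as your exons. That estimate treats unvalidated database matches as real and may vary with sample and locus quality, but confirmed variants disappear too. Since the score rewards length as well as amplitude, long, shallow artifacts can still pass at 8.

First, keep calls of at least two probes whose absolute mean log2 ratio exceeds 0.3. Then require at least a third of their probes, or two in a three-probe call, to be above +0.5 for gains or below −0.8 for losses. This should remove around half the false calls while retaining about nine in ten true ones.

Next, examine every profile, including rejected intervals and stretches with no call. With a second trained reader, grade candidates as likely, possible or unlikely. Some false calls survive both filtering and review, so report a variant only after confirming it independently, for example by qPCR.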